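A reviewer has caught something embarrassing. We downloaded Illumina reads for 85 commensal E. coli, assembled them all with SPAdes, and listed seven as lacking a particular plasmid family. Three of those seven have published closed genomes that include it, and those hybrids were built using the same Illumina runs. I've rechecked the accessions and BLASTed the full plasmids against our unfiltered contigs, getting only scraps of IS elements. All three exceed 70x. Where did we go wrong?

The mistake was treating absence from an assembly as absence from the strain. Even at good depth, SPAdes can drop a whole plasmid from both the contigs and the graph. Map each trimmed Illumina run to its closed genome, chromosome and plasmids together, and inspect plasmid breadth and depth outside the IS elements. That separates three explanations:

- If coverage is nearly complete, your pipeline lost the plasmid, which I'd suspect first with three cases. Reassemble with plasmidSPAdes, though it can miss plasmids at chromosome-like depth. Depth far below the chromosome's may point to graph cleaning or a coverage cutoff, which act before even the unfiltered contigs are written. Check spades.log and rerun with --cov-cutoff off if one was set. Extremely high depth can also break assembly, so in that case subsample to 50 to 100x plasmid depth. Unicycler is a useful fallback.
- If only the IS elements are covered, the plasmid probably came from the long reads alone. Ask the authors whether they used separate cultures or extractions, since either can lose a plasmid.
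- If the chromosome also shows many SNPs, suspect a mislabelled deposit or mixed-up files.

Then screen all 85 read sets with KMA or SRST2 against PlasmidFinder, confirming hits by backbone coverage, because the other four negatives are also in doubt.

Correct the three entries, rerun any affected analyses, and describe the remaining negatives as "not detected in the Illumina reads". Giving the reviewer the cause and the complete rescreen should address the concern.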